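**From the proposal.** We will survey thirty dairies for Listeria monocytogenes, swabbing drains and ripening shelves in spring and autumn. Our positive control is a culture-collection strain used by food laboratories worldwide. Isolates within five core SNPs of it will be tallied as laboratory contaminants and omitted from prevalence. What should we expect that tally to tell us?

**Colleague's review.** The tally assumes that nothing outside a laboratory can closely resemble a much-used reference. Yet wide distribution gives a strain many chances to get out, and descendants can be found in the field with no distinguishing changes. This happens with Salmonella Typhimurium ATCC 14028, possibly because escapes recur and soon die out.

Whether your Listeria control behaves likewise is only a suspicion, as even other Salmonella laboratory strains show little clear sign of circulating. If it does, the tally would overstate your errors, and a colonised dairy could be recorded as clean.

Don't let the match alone establish contamination or exclude a positive. First find the control's closest relatives in public databases, verify their sources, dates and places with the submitters, and ask which controls they use. Recovery by independent laboratories that don't use the strain would support real circulation. For each match of your own, check whether swab and control were handled together, and compare whole assemblies for engineered markers or newly gained plasmids and prophages. Have the site swabbed again and cultured elsewhere, and report it as unresolved in the meantime.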